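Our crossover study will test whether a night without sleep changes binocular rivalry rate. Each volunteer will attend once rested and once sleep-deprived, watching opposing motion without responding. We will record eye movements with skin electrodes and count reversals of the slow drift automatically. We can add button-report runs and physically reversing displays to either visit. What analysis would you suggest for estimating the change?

Calibrate at both visits, because using people as their own controls won't cancel errors that depend on switch rate or tiredness. At least one optokinetic nystagmus detector counts too many switches in slow switchers and too few in fast ones, despite high correlations with reference counts. That is known for young adults viewing moving dots, and needs checking for electrodes and passive viewing.

Add both kinds of run, spanning slow and fast rates. For each condition, plot detected rates against reports and against physical reversals, with the line of equality. Match events, allowing for chance, and compare hits, false detections, blinks and signal loss between visits.

Points on equality give no sign of this bias. Only if both conditions share a flattened line, including its offset, against each reference should you call the change probably underestimated. With unequal or unknown errors, it could be understated, exaggerated or artificial.

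These runs cannot directly verify rivalry without responses. Report the raw passive rates, and confirm the sleep effect with the button counts before claiming it.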